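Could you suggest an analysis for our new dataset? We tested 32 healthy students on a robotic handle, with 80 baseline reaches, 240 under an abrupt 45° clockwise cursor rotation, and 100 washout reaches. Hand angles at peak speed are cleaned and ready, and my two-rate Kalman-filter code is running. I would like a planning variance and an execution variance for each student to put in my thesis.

Make one change first: set fast planning variance to s² + κ²x_f², where s² is the constant shared with the slow state and x_f is the fast state. Fast noise appears to grow with that state, and ignoring this misassigns planning variability to execution.

Support is still modest, so compare against constant noise and error-dependent execution noise. AIC may be close. Track lag-one autocovariance of residuals from the noise-free trajectory in 21-trial windows, alongside each model's simulations. An early rise indicates lingering planning noise, and a dip indicates corrected execution noise. If scaling wins, report κ and trial-averaged fast planning variance alongside the constants.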